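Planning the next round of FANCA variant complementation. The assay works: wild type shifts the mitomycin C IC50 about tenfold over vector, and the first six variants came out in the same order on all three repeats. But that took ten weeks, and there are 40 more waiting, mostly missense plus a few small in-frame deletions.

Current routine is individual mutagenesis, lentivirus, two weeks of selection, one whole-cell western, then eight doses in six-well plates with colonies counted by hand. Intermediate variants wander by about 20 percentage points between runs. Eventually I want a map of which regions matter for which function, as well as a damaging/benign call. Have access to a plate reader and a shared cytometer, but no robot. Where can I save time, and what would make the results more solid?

Your biggest saving is to replace colony counting with a 96-well competition assay. Use a GFP-linked vector, transduce to about 20% positive, skip selection, and measure GFP enrichment after five to seven days in no drug and four mitomycin C doses spanning the vector and wild type IC50s. The untransduced cells control each well internally, which should reduce the wander. If cytometer time is scarce, use an ATP viability assay on selected pools.

Validate on your six variants while outsourcing the other 40 or making them in parallel, with whole-plasmid sequencing. Run three independent transductions, put wild type and vector on every plate, use single-use drug aliquots, and score normalized area under the curve. Include at least 11 known benign and pathogenic controls in total to set thresholds, and keep colonies for borderline calls.

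For the map, survival and a whole-cell western won't be enough. Many damaging FANCA variants misfold or fail to reach the nucleus, so a normal band with no rescue doesn't identify a functional site. Add nuclear versus cytoplasmic staining for all variants, then solubility, FANCG and FAAP20 co-IP, and FANCD2 monoubiquitination for the defective ones. Assign a function to a region only when several stable, nuclear variants share the defect, and be especially cautious with deletions, which can disrupt the helical fold.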